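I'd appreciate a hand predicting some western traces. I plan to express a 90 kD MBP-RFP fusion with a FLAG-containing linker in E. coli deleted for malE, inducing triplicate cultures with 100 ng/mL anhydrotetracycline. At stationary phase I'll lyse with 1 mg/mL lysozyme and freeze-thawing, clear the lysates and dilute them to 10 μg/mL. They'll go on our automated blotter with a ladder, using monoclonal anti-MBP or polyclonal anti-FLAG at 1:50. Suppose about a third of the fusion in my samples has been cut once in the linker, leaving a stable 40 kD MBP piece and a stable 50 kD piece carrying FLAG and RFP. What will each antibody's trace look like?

Follow a fusion molecule from the culture to the blotter. It folds, its RFP matures as the cells reach stationary phase, and then lysozyme and thawing release it among proteases. MBP and RFP are compact, but the linker is exposed, so further cutting could occur while the lysate waits. That would shift the proportions without creating very different sizes, and it should be slight if you keep samples cold and denature them promptly.

Next it is heated in SDS. In DsRed-type proteins, the mature chromophore contains an acylimine bond that can hydrolyse during heating, removing roughly 20 kD from the RFP's C-terminal end. Assuming the order is MBP, linker, RFP, this could give a satellite near 70 kD with both antibodies and one near 30 kD with anti-FLAG. Most molecules would have to break to displace the main pattern, whereas brief heating usually breaks a minority. Gentler denaturation should shrink these peaks if they appear.

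Finally, it meets the antibody alongside host proteins, which could be mistaken for fragments if they cross-react. The serious candidate would be native MBP at about 40 kD, but your malE deletion removes it. Polyclonal anti-FLAG may recognise something else weakly, but at 10 μg/mL total lysate, that protein is unlikely to rival an induced fusion. Lysate lacking the construct would identify it.

Expect two main peaks in each trace. Anti-MBP should show the intact fusion at about 90 kD and the MBP piece at about 40 kD, with no 50 kD peak. Anti-FLAG should show the same 90 kD peak and the FLAG-RFP piece at about 50 kD, with no 40 kD peak. Because signal follows epitope number rather than mass, the intact-to-fragment area ratio should be roughly 2:1 in each, provided detection is unsaturated. Apparent sizes may shift a little, and any heating satellites should be counted with their parent peaks.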